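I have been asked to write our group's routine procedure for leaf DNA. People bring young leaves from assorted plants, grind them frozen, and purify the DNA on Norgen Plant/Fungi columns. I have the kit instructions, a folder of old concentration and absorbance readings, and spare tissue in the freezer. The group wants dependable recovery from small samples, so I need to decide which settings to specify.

The usual choice would be 65°C for everything, but that considers only DNA release and ignores capture on the column. Hot CTAB may also dissolve polysaccharides that obstruct binding. Whatever the true mechanism, heating can lose DNA with this kit.

I will therefore set the default by plant. Young eudicot crop leaves get ten minutes at about 25°C, with two or three inversions, somewhere warm enough to keep CTAB dissolved. I expect around 50% more DNA, and perhaps triple from squash. Arabidopsis is unlikely to gain. Grasses stay at 65°C, as does anything extracted with an SDS kit. The safety data sheet should identify the detergent if we change suppliers.

These expectations have a slim basis, and our old readings are unpaired. For each new species, I will split about ten powders into equal masses and change only temperature. From fluorometry, I will calculate exp(mean(ln(unheated yield / heated yield))), keeping species apart so that gains cannot conceal losses. Before adopting a setting, I also want A260/A230 near 2.0–2.2 and an intact high-molecular-weight band.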